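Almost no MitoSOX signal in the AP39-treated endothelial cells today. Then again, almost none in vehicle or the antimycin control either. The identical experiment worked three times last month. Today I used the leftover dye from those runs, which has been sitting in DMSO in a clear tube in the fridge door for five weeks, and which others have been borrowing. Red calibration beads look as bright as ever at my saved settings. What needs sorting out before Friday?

Get fresh MitoSOX, because the leftover stock has very probably degraded. It is sensitive to light and air, and five weeks of repeated warming and opening in DMSO, which takes up water, is ample to ruin it. The beads show that the instrument is fine, and the failed antimycin control means today's run says nothing about AP39. Discard the tube and find an unopened vial, or order one today.

Dissolve 50 µg in 13 µL of fresh anhydrous DMSO to make a 5 mM stock. Ideally, open a new vial for each experiment. Otherwise, freeze single-use aliquots at minus 20 °C or below, dark and with desiccant, and use them promptly. Keep them in your own labeled box, with separate ones for borrowers, and make the working dilution immediately before loading.

Before Friday, run a small test on spare cells with unstained, vehicle and antimycin wells. Use last month's loading conditions and saved settings so you can compare directly. Typical conditions are 1 to 2.5 µM dye for 15 to 30 minutes at 37 °C in HBSS with calcium and magnesium, and about 10 µM antimycin. If antimycin gives its usual rise over vehicle, go ahead with the full experiment.

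If baseline staining returns but antimycin does nothing, replace the antimycin stock. If everything stays dark with fresh dye, check the dilution and loading buffer, then test the cells with about 25 nM TMRM in a separate well. MitoSOX uptake depends on mitochondrial membrane potential, so unhealthy cells can load poorly. Weak TMRM staining would be a reason to switch to a healthy, earlier passage, even if that means postponing.

On Friday, include parallel TMRM wells with and without AP39 if you have enough cells. AP39 carries the same type of mitochondrial targeting cation as MitoSOX and can affect membrane potential at higher doses, so this helps show that a lower signal isn't simply lower dye uptake.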